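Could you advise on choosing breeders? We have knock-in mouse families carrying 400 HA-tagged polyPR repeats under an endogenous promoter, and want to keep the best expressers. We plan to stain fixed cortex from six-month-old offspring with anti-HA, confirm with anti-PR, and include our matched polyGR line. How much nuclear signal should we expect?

Your confirmation has the same requirement as your first test. When two measurements pass through one fallible step, they can agree simply because that step has failed. In optical scans of the eye, collagen can alter light's polarization so that intact tissue looks like a gap, and the false gap recurs in slice after slice.

Both your antibodies need enough accessible epitope in fixed tissue. In such mice, expect polyGR to stain clearly and polyPR to resemble wild type with either antibody, although short, overexpressed polyPR is nuclear. Conformation or low abundance may be responsible. You could discard families that express the protein.

Choose breeders on other evidence. Compare transcripts by quantitative RT-PCR, with one primer across an upstream exon junction and the other in the shared tag. Homogenize unfixed cortex in RIPA buffer with 2% SDS, sonicate, and run a sensitive polyPR sandwich immunoassay on the cleared lysate. Rank the families within that one assay, using wild type as background.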